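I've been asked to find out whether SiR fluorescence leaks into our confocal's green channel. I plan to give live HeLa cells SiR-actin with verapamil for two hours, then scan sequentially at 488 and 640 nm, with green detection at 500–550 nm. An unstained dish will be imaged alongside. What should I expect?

Autofluorescence could pass for leakage, but the unstained dish covers that.

I am putting a filament-binding probe on living cells, and probes like that can rearrange what they label. HeLa cells can bleb within an hour of this mixture, and even 100 nM SiR-actin alone can give blebs and aggregates in six. For measuring shape I would want SiR-XActin without verapamil.

But the distortion only misleads if my answer depends on the cells' form or behaviour. Mine depends on the dye's spectrum and our optics. SiR emits far-red light whether it sits in a fibre, a clump or a bleb. I expect a clear far-red image and no matching pattern in green. I'll stain as planned, keep the settings identical for both dishes and compare their green signals.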